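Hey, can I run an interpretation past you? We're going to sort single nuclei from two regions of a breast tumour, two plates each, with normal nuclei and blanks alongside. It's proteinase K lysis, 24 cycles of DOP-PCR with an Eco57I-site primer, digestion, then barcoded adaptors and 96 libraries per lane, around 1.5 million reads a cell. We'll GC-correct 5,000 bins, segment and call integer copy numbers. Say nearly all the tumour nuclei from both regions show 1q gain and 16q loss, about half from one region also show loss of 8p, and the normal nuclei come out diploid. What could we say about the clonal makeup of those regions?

You'll have up to about 300 reads per bin, and each of those arms spans dozens to hundreds of bins, so there's plenty of signal. Could the modified primer amplify unevenly enough to fake those changes? Its bias would have to run across whole arms and affect only tumour nuclei. Your normal nuclei go through the same chemistry and come out diploid, and a shared primer wouldn't selectively remove 8p from half the cells of one region. Random dropout wouldn't keep choosing the same arm either, so I'd take the calls as real.

The simplest reading is that both regions descend from a common ancestral clone carrying 1q gain and 16q loss, and that a descendant later lost 8p and expanded locally. At this resolution, one region is dominated by the ancestral genotype, while the other is a roughly equal mixture of that genotype and the 8p-loss subclone. The subclone is absent from the first region, or too rare there to appear among the nuclei you sampled.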